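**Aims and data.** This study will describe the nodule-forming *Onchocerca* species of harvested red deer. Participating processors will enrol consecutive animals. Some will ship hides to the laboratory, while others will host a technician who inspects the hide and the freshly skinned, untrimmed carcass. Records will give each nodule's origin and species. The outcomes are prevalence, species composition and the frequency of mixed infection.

**Analysis.** Composition, mixed infection and *O. flexuosa* prevalence will be estimated only from deer with both surfaces inspected, dividing positive animals by that total. Skinning typically leaves *O. flexuosa* nodules in the carcass's back-muscle fascia and carries *O. jakutensis* nodules off on the hide, so pooling all submissions would understate *O. flexuosa*.

Shipped hides will contribute to *O. jakutensis* prevalence alone. Their carcasses will be coded as unexamined and will support no inference of rarity. Because this separation is sparsely documented, we will tabulate species by surface for each processor.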